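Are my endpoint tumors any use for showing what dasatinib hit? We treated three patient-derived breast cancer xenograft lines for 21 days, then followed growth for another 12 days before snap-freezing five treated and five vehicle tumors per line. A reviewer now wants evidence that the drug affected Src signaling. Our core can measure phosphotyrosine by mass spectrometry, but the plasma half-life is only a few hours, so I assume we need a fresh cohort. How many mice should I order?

Best answer: Run the frozen tumors before ordering any. That half-life describes plasma, whereas tumors dosed for weeks can keep reduced Src family phosphorylation for one to three weeks. At day 12, I would expect a decrease.

Label the digests with isobaric tags, immunoprecipitate phosphotyrosine peptides, and follow with metal affinity enrichment. Correct loading using the channel medians of the immunoprecipitation supernatant, because centering the phosphopeptides could remove the broad drop you want to see. Within each line, calculate log2(treated intensity / mean vehicle intensity) for every site. Test across lines with Benjamini–Hochberg correction and confirm that all three agree in direction.

Look for Src family kinases falling together with substrates such as CDCP1 and tensin. DDR1 and ephrin receptors, which dasatinib also inhibits, should follow. Check that tumor size, protein abundance and immune content do not explain the pattern.

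Evidence for this persistence is limited to one regimen, so let your own ratios establish its size. Tell the reviewer it is a lasting effect of treatment, since claiming continued direct inhibition would require tumor drug levels and timed collections.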